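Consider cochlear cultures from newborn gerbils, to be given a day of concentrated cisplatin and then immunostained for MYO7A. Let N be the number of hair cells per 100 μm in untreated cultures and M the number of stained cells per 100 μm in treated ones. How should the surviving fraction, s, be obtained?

Most people would write s = M/N. But a cell is counted only if it both remains and stains, so M = Nsd, where d is the fraction of survivors that stain detectably. Hence M/N = sd. In neonatal mouse cochlear explants, a day of 500 μM cisplatin drives d very low while s stays near one. Gerbils are untested, so treat d as unknown. Counting cells by phalloidin and intact nuclei removes d, giving P = Ns. Add phalloidin and Hoechst, count both groups that way regardless of MYO7A, and report s = P/N.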